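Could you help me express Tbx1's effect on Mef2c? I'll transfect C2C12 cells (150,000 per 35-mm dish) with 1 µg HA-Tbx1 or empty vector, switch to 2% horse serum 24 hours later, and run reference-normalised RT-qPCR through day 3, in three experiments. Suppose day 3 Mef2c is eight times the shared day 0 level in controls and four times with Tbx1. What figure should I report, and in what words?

Both groups share a day 0 baseline, so it cancels, giving 4/8 = 0.5. Calculate that ratio within each experiment, and do the statistics on the three ΔΔCt values. Tbx1 might lower Mef2c by delaying differentiation generally, but the transcript would be halved either way. That would matter for a claim of direct repression, whereas you are reporting the effect on expression. Give 0.5-fold with its confidence interval, and write: “Tbx1 overexpression reduced Mef2c mRNA by 50% relative to empty vector at day 3 of differentiation (fourfold versus eightfold induction over day 0; three independent experiments).”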